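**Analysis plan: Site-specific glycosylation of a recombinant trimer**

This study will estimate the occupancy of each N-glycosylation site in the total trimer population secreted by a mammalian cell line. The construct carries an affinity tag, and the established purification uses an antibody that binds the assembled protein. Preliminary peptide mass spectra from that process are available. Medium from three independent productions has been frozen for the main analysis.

**Primary estimate.** We will report occupancy from trimer isolated by tag capture and size exclusion. Antibodies sensitive to conformation or glycans retain a subset of molecules, potentially overstating occupancy by roughly 20 percentage points or more, including at sites remote from the epitope. Preliminary results will therefore be attributed only to the antibody-bound fraction.

**Samples.** Each harvest will be divided between the two routes. Size exclusion will remove tagged monomers and dimers, and native gels will verify oligomeric state. Digestion and acquisition will be identical.

**Calculations.** Occupancy will be G / (G + U), where G and U are the glycosylated and unglycosylated peptide signals. Differences between routes will be assessed against variation between productions for each site, without pooling sites. Every figure will identify its purification.

**Limitations.** Support for the expected bias is limited, and its location, magnitude and direction may differ here, so we will measure it and apply no preset correction. Trimeric size does not demonstrate native folding, and protein degraded inside cells will go unmeasured.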